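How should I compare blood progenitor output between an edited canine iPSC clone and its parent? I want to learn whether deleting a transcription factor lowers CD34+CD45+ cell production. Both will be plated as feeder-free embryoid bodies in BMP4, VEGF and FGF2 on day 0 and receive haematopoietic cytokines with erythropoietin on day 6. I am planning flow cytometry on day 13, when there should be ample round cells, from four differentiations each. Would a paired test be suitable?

Pairing is reasonable if the clones run side by side, but change the sampling day first. In the line characterised under these conditions, CD34+CD45+ cells appear mainly on days 6–7 and have dropped below detection by day 9. Round cells continue to build up while becoming almost exclusively erythroid. On day 13 both clones could read as background even if the deletion has a large effect.

Make day 7 your planned comparison. Collect floating and adherent cells, stain with canine-reactive CD34 and CD45 antibodies, and include a viability dye and isotype controls. Multiply total viable cells per well by the double-positive fraction of live cells, and compare those counts within each differentiation.

This window is not established for other lines, and an edit could shift it. Run replicate wells of both clones daily on days 5–9 and on day 13, so that you do not mistake a delay for a deficit. If neither exceeds background, check staining and CD34 induction. Use day 7 unless that pilot supports another day, and compare the whole curves if the clones peak at different times.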